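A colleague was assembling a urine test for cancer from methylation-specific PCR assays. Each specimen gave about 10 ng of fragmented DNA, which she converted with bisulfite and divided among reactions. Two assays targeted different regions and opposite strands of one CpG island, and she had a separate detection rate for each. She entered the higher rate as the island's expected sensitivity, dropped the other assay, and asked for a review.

With so few tumor molecules, assays on different regions and strands sample different templates and often detect different patients. The dropped assay could therefore add many cases. If the assays detect a and b of N cases, independence predicts U = a + b − ab/N positive by either. She should forecast M + 0.7(U − M), where M is the larger count, and repeat this for controls, because false positives also accumulate. The 0.7 rests on thin evidence, so she should pilot both assays on real urine before dropping either.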